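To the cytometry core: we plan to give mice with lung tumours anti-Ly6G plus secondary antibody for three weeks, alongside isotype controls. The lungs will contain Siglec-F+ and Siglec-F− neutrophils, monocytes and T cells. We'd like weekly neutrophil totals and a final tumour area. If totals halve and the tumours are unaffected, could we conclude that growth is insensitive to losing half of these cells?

Your total draws one boundary around distinguishable populations. When a change is confined to part of a measured unit, the rest makes it look mild and widespread. Fly anatomists meet this when sexing brains: the strongly male-enlarged regions don't follow traditional compartments, so measuring those compartments overlooks them.

Here, a halving could mean that both subsets halved, or that one disappeared while the other remained. You might be dismissing cells that you never removed.

In the nose, prolonged treatment can reduce Siglec-F+ neutrophils more consistently than Siglec-F− ones. The reason is unknown and other labs' results are mixed, so in tumours this is only a suspicion. To check it, inject fluorescent anti-CD45 shortly before euthanasia so we can exclude intravascular cells. We'll stain Ly6G intracellularly, split by Siglec-F, and report each subset's absolute count against controls every week. Unchanged tumours cannot exclude a role for any subset that persists.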